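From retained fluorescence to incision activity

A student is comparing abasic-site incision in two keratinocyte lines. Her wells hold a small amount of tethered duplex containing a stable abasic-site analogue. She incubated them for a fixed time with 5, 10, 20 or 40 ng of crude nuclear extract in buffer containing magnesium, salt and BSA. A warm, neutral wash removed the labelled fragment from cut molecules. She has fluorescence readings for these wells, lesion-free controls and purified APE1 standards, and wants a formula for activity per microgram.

The derivation assumes that the enzyme can reach its substrate. That can fail above roughly 0.5 µg of crude extract per well, where DNA-binding proteins probably cover the immobilized DNA and competitor DNA is needed. The boundary is approximate, but her largest load is 0.04 µg, more than tenfold lower. Incision assays at such loads do not need competitor, so ordinary calibration applies.

1. Let N be the number of intact molecules and x the enzyme activity. With scarce substrate, cutting is approximately first order, so dN/dt = −kxN, where k is a constant.

2. Integrate over the incubation time t to obtain N = N₀·exp(−kxt). Since all wells share the same time, write B = kt.

3. Intact molecules keep their label through the wash. Background and any uncuttable substrate add a constant C. The measured signal is therefore y = A·exp(−Bx) + C, where A is the removable signal.

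4. Estimate A, B and C by nonlinear regression on the APE1 standards. A well without enzyme should read about A + C, and a fully digested well should approach C.

5. Subtract C, divide by A and take logarithms. This gives x = −ln[(y − C)/A]/B, which converts each extract reading into the units of the standards.

6. Exclude readings near the plateau. A small signal error δy produces an activity error of about δy/[B(y − C)], which grows rapidly as y approaches C.

7. Divide each activity by its load of 0.005, 0.01, 0.02 or 0.04 µg. Average over the loads where this ratio is steady.

8. Confirm that the lesion-free wells kept their signal, so that the loss can be attributed to incision at the lesion.

She can then compare the two lines by their activities per microgram, using the readings she already has.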